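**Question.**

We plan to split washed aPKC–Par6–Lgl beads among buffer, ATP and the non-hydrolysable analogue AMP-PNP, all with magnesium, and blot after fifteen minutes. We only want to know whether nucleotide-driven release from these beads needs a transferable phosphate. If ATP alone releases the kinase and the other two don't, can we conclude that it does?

**Best answer.** Your complex is purified first, and preparation can remove fragile components, much as enzymes that detach macrophages probably trim their surface markers. Here, bound ADP is probably lost. That lets ATP skip the slow step that Cdc42 and Crumbs appear to accelerate, which is why measuring their effect takes Mg-ADP preloading and a cool reaction with modest ATP.

However, you are measuring neither regulation nor a cellular rate. A vacant pocket is open to both nucleotides, and it cannot give AMP-PNP a transferable phosphate. So yes, that result would support your conclusion. Run the three tubes as planned, without preloading, and compare kinase-to-Lgl ratios with the buffer control.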